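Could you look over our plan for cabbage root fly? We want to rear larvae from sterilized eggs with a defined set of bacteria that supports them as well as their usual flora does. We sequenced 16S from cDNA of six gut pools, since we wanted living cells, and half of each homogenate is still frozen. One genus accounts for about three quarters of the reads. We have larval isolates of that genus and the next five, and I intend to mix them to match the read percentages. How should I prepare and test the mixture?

Sequence DNA from the frozen halves before you mix anything. You will be dispensing cells, but cDNA reads reflect ribosomes, whose number per cell varies with taxon and growth state. Your table may exaggerate the leading genus or put the wrong one first. The right strains in the wrong ratios can give worse survival than no bacteria.

1. Extract total DNA from each pool with a bead-beating soil kit and sequence 16S V3–V4. Compare leading and rare taxa with the cDNA results at equal read depth.
2. Match the dominant DNA genera to your isolates. Each share is that genus's mean relative abundance divided by the sum for all chosen members. This raises the leader's share, so add members if it lands far above its surveyed range.
3. Set the total dose from plate counts of the larvae's natural food. For scale, a dose used for onion maggot is 1 mL at 10^7 CFU/mL per 100 sterilized eggs.
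4. Grow the strains separately, bring them to equal viable density in nutrient-free buffer, and combine volumes according to their shares.
5. Compare survival and weight with natural-community and germ-free controls, counting each dish as one replicate. Survival below germ-free means the mixture is doing harm. Eggs can hatch normally with a harmful mixture, so follow the larvae.
6. Culture survivors' guts to check composition, because larvae may retain whatever ratios you supplied. If they do poorly, reduce the dominant member before replacing strains.

DNA still counts dead cells and is biased by gene copy number. The evidence for preferring it is thin and labs report mixed results, so let step 5 decide whether it works in your colony.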